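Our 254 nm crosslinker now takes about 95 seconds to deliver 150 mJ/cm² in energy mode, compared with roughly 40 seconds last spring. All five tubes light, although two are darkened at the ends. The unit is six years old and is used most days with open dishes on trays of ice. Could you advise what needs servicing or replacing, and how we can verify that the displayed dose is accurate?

Ageing tubes are the likeliest cause, and I would replace all five together. Your timings imply that measured irradiance has fallen from about 3.8 to 1.6 mW/cm², and tubes can still glow normally after losing much of their UV output.

1. Unplug the unit and clean the sensor window, reflector and cool tubes as the manual directs, usually with ethanol. Splashes from open dishes can make the sensor read low. If cleaning restores the timing, recent samples were probably overdosed.
2. Fit matching 254 nm tubes, plus new starters if used. Dispose of the old tubes as mercury waste.
3. Borrow a radiometer calibrated for 254 nm. After a five-minute warm-up, measure three 150 mJ/cm² cycles with the door closed, first beside the internal sensor and then at sample height. Agreement within about 10 to 15% beside the sensor is reasonable.
4. Request service if runs remain slow. Normal irradiance with an excessive dose points to the sensor or its calibration, while low irradiance with new tubes suggests the ballast or corroded contacts.

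Energy mode compensates for weak tubes, so earlier doses were probably fine if the sensor checks out. Keep ice trays from shading it, and keep dish height constant, since raised samples can receive more than displayed. Log the warm, empty-chamber time monthly to catch drift.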